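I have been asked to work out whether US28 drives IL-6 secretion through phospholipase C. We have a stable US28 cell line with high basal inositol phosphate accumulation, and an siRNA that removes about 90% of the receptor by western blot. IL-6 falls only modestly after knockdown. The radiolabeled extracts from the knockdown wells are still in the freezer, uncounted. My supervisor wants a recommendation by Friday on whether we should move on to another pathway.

Before judging the pathway, I need to know how far we turned it down. US28 can act as though it has a large receptor reserve without ligand, so a tenth of the protein may leave half the inositol phosphate signal. A modest IL-6 drop would fit that. I will count the extracts, subtract a matched receptor-negative background, and divide knockdown by control, since my estimate rests on limited evidence. Even a vanished band could hide strong signaling, so I will recommend testing a knockout or coupling-defective receptor before we abandon this explanation.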